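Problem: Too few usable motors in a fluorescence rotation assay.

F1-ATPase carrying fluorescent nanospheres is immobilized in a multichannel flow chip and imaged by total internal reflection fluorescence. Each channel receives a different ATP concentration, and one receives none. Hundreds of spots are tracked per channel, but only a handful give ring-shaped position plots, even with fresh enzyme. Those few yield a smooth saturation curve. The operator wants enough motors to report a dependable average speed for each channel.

**Likely cause:** Many of the filled-in spots may be turning, with orbits blurred by localization noise. A good sample can contain a quarter or more rotors while showing few rings. Collecting more rings will not help, because they can overrepresent slow motors. Vmax can be depressed on the order of 20% while Km and the curve appear sound.

**Avoid:** Do not just loosen the visual standard and keep counting angles. Spurious passages through the center drop turns.

**Remedy:** Base both acceptance and speed on the directional power spectrum.

1. Recover all tracks, including the ATP-free channel. Delete sphere pairs, recognized by brightness or orbit radius, and tracks that jump to neighbors.
2. Calculate the two-sided power spectrum of x + iy. Label the motor's side F and the other R, remembering that a flipped image axis swaps them.
3. Set a drift cutoff at the lesser of 10 Hz and 5% of the typical rotation rate. From there to half the frame rate, calculate the score sum(F − R)/sum(F + R).
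4. Where rotation is interrupted, fit the angle trace with a robust piecewise trend. Keep the longest run exceeding one-third of peak speed.
5. Fit a Gaussian to F − R for that run. Record its center as revolutions per second.
6. Begin with minimum scores of 0.15 overall and 0.2 within the run. Require the Gaussian to account for at least 80% of the area under F − R, whatever the spot looks like.
7. Average the passing spheres in each channel and refit the kinetics.

**Verification:** Graph score against apparent angular speed. Expect a control balanced around zero and a single tail with ATP. Raise thresholds until the control is nearly empty, then apply them in reverse to estimate false positives.

Test both speed estimators on rings having no more than 2% of points within one-third of the fitted radius. Next, compare spectral speeds of rings and other rotors, because the 20% figure rests on little evidence and may not transfer to your chip.

**Limits:** Motors must turn persistently, mostly one way, and far below half the frame rate. Dwell times and substeps still need clean angle traces.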